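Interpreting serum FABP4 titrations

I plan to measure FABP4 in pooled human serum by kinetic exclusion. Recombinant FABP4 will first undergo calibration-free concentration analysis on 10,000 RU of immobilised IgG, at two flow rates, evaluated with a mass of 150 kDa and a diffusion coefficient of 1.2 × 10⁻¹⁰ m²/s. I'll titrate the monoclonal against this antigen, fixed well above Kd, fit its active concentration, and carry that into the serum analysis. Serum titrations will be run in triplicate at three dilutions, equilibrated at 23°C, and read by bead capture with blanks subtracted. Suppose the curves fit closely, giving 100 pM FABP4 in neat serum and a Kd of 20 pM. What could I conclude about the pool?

Let's trace where our molar scale comes from. The calibration-free analysis sets the antigen concentration, the antigen sets the active antibody concentration, and the antibody sets both serum results. Could a systematic error travel down that chain? It could, in direct proportion. Ordinary uncertainty in the transport model might contribute roughly 10 to 30%, which would barely alter our interpretation, and titrating well above Kd is a sound way to count binding sites. So the indirect route is reasonable if its inputs are right.

Now let's look at those inputs. The instrument senses mass arriving at the surface, and under transport limitation the initial slope is proportional to molar concentration times molecular mass times a transport coefficient. Both the mass and the diffusion coefficient must describe the molecule in solution. Our diffusion coefficient suits FABP4, which is about 15 kDa, but 150 kDa is the mass of the immobilised IgG. We are dividing the slope by a mass ten times too large, so we get a tenth of the true antigen concentration.

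The antibody then appears to have a tenth of its real binding sites, and the serum fit inherits that scale. Would we notice? If we divide every concentration and the Kd by ten, the fraction of free antibody stays exactly the same, so the curves fit just as closely. Both flow rates and all three dilutions share the error. Our best clue would be an antibody that seemed at most about 10% active against its absorbance value.

We should therefore read the pool as containing about 1 nM antibody-accessible FABP4, roughly 15 ng/mL and an ordinary serum level, with an apparent Kd of about 200 pM in diluted serum at 23°C. The fitted 100 pM and 20 pM are both about tenfold too low. We can correct this without new measurements by re-evaluating the sensorgrams with the recombinant protein's actual mass, including any tag, and refitting the titrations.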